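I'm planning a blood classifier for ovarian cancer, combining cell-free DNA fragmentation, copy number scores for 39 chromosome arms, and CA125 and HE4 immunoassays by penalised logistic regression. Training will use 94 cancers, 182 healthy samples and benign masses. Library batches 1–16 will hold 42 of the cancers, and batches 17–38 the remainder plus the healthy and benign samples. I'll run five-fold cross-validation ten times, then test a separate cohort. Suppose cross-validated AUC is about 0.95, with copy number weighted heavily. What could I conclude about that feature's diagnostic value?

It helps to consider how small the signal behind those scores is. Copy number analysis by read depth grew up on tumour tissue, where much of the DNA is abnormal and gains or losses dwarf library preparation bias. Plasma often lacks that margin. At 2% tumour fraction, a single-copy gain changes an arm's coverage by only about 1%. Differences in amplification, GC bias and size selection can plausibly leave shifts of that order, even after correction, and a model can combine small shifts across 39 arms.

That matters because batches 1–16 contain only cancers. Anything distinctive about those libraries identifies 42 of your 94 cases with no biology required. Random folds put the same batches in training and testing, so cross-validation rewards the shortcut, and neither repetition nor penalisation removes it.

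Batch is unlikely to explain the whole AUC. Even if those 42 cancers were ranked perfectly, the other 52 would need an AUC of roughly 0.91 to give 0.95 overall. But CA125 and HE4 could supply much of that performance, leaving copy number heavily weighted partly for recognising early libraries. Ovarian cancers do carry extensive copy number changes, so real and technical signals could well be mixed.

You could therefore not infer copy number's diagnostic value from its weight or that AUC, and I would expect its apparent contribution to be inflated. Since this is still a plan, spread cancers, benign masses and healthy samples across all batches. If the libraries already exist, retrain within batches 17–38, holding out whole batches, and compare models with and without copy number. Re-preparing some early samples alongside controls would measure the shift directly. A gain from copy number in the separate cohort, with locked models and cases and controls processed together, would be convincing evidence of its value.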